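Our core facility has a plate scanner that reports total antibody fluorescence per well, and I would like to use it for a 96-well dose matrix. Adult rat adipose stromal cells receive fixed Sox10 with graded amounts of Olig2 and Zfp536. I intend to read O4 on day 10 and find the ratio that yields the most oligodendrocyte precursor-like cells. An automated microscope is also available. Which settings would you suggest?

Use the microscope at weeks four and six, and rank ratios by small, branched cells positive for myelin-associated glycoprotein (MAG) per 100 intact nuclei. Total O4 signal rewards both the O4 expression and the proliferation that Sox10 causes without full conversion, and day 10 precedes the first converted cells at three to four weeks. Switching to MBP, MOG, CNPase or O1 will not help, because the starting cells have them. MAG is initially absent and arrives unusually early. This rests on one laboratory's work, so confirm low MAG in Sox10-only and vector-only wells.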